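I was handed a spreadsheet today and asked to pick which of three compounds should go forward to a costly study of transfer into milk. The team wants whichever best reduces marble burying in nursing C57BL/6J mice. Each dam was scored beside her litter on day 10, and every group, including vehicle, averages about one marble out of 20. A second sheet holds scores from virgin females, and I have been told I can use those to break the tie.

I cannot rank these yet. Having pups nearby already removes nearly all burying, so effective and useless compounds look alike, and fresh cages would not help. The virgin scores could mislead me, because repeated low-dose citalopram can work in separated dams without affecting virgins. I will request a rerun with dams alone and pups warm and beyond hearing, allowing 30 minutes to acclimate and 20 to bury. The evidence is narrow, so I will first confirm that separation lifts our untreated counts. Then I can rank nonsedating treatments by their drop from separated vehicle controls.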